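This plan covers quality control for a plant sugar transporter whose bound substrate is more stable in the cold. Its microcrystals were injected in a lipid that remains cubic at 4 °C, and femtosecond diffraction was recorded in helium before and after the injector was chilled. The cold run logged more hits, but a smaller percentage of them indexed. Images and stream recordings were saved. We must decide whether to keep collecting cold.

The deciding measure will be indexed frames divided by all collected frames. Ranking runs by the percentage of hits indexed could reject the better condition. Chilled cubic phase can stiffen, widen and pile up under the pulses instead of snapping off. More crystals then lie in the beam, which raises both usable shots and overlaps.

To test that explanation, we will first exclude sharp lipid or ice rings. We will then average dozens of beam-on stream widths per run and divide cold by warm to obtain r. With randomly scattered crystals, the cold hit fraction should be roughly 1 − (1 − Hwarm)^r.

Next, each observed hit fraction H gives an expected single-crystal share of −(1 − H)ln(1 − H)/H. Indexing near that value is consistent with crowding, while indexing far below it suggests damage or false hits. Because support for this mechanism is limited, we will also look for superimposed lattices directly.

We will stay cold if overall yield is higher and equally sized merges show comparable quality. Multi-lattice indexing will be tried before any dilution.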